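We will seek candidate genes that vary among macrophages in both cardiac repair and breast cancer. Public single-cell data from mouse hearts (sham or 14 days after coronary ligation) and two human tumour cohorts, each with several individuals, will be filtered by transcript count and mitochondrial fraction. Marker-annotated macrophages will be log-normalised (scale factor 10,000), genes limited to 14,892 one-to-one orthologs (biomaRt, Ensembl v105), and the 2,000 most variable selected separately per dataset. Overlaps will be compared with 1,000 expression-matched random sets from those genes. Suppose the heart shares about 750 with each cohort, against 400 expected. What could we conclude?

Let's put the sizes side by side. Two random lists of 2,000 from 14,892 genes share about 270. Expression matching raises that to 400, and we see 750, which is about 1.9 times expectation, or 350 extra genes. We are far below the ceiling of 2,000, so the overlap isn't saturating.

Could the ortholog database create that excess? Our observed and random lists use the same pairs, so its choices largely affect both. If another database changed roughly 5% of pairings, we might move around 40 shared genes, with the null moving too. That is far short of 350. Restricting to one-to-one orthologs does lose some chemokine and receptor families, which limits coverage without undermining the enrichment.

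Next we consider shared handling. Tissue digestion typically takes tens of minutes, long enough to induce immediate-early and heat-shock transcripts, and mitochondrial filtering won't remove those cells. That programme amounts to roughly 100–150 genes, so even if all were shared it would explain under half of our excess. We should flag those genes, but they are unlikely to account for the result.

Finally, we ask what makes a gene variable. Our heart list includes variation within sham hearts as well as changes after ligation, and ordinary differences between resident, recruited and cycling macrophages could supply much of the overlap. That would matter for a claim of disease specificity, but it is real macrophage variation and belongs in a candidate screen.

We can conclude that macrophages in these heart and breast tumour datasets share substantially more variable genes than expression level predicts, consistently across two cohorts. The genes common to all three lists, probably fewer than 750, are our best candidates. We haven't shown that they are injury-induced, change in the same direction or drive either process, so we would next rank them by ligation versus sham differences across animals.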